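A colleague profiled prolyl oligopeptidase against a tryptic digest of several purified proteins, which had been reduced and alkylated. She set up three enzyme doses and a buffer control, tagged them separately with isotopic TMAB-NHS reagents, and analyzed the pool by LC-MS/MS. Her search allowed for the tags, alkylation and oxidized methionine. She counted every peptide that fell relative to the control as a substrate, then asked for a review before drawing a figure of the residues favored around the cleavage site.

The figure should wait, because the analysis assumes that only the enzyme can shrink a peak. TMAB-NHS preparations can carry impurities that iodinate Tyr and His and cyanylate Cys. If one enzyme channel loses about a third of a peptide this way, an uncleaved peptide passes as a weak substrate. A loss in the buffer channel can instead hide cleavage or suggest a product. Her alkylation should protect Cys, but it does nothing for Tyr or His.

She should first repeat the search, keeping alkylation, variable Met oxidation and TMAB on Lys and N-termini, and allowing nontryptic C-termini. It needs variable additions of 125.897 and 251.793 Da for one or two iodines on Tyr and His, and 24.995 Da for cyanylated Cys. Each match should have one tag per free amine, a plausible charge, and b or y assignments for most strong fragments.

The decisive correction comes next. By default, she should set aside all sequences containing Cys, Tyr or His, however they behaved. Clean, unmodified matches go too, since side reactions drain exactly those peaks and the altered molecules may never be identified. This may cost around half of her list.

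For what remains, cleavage is 1 − enzyme intensity / buffer intensity. A top-dose value of 60% or more marks a good substrate, and 20–60% marks a weak one, as long as the dose response is consistent. Peaks that grow belong in a separate product analysis.

Her replicates should rotate the tags to show whether changes follow dose or label. The size of the problem in her reagents is unknown, so she should also put every tag on identical untreated aliquots and compare ratio scatter between the discarded and retained groups. Only matching channels with negligible side products would justify a looser filter.

The legend must call Cys, Tyr and His untested, since their absence could be misread as disfavor. Testing them would take synthetic substrates, label-free measurements or different labeling chemistry.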